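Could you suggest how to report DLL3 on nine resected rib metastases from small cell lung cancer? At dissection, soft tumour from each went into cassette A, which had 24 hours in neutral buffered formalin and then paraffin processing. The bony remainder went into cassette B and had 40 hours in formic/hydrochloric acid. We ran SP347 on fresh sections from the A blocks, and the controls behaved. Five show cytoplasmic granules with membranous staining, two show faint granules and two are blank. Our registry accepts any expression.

You can score these normally and register seven as positive.

Bone cases need extra caution when the stained tissue has spent a day or two in strong acid. That can weaken real DLL3 staining and produce membranous staining in negative cells, so a membranous-only result would be held as indeterminate. Your sections came from the A blocks, which never entered the acid. The treatment of cassette B has no bearing on them.

1. Confirm that the stained cells are tumour, and record the cytoplasmic and membranous components separately.

2. Have two readers calculate each H-score as the percentage of weak cells, plus twice the percentage of moderate cells, plus three times the percentage of strong cells. The range is 0–300.

3. Report the five mixed cases as positive, since membranous staining can accompany genuine granular expression. The two faint cases also meet your registry's rule.

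4. Report the two blank cases as negative, provided they contain enough viable tumour.

State on each report that block A was tested. You need no replacement tissue or decalcification study.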